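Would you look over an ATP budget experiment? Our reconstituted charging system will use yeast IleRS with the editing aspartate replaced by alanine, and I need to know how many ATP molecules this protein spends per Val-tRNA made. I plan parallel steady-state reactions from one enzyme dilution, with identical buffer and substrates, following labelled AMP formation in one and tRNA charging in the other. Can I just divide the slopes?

Yes, dividing the slopes gives the number you need.

Extra work is called for when this mutant stands in for wild type. Its steady-state isoleucine charging is three- to fourfold lower, and in a eukaryote-like bacterial IleRS the substitution also retards transfer. Anyone judging valine discrimination at transfer should therefore measure both amino acids directly in the mutant.

Your question concerns the mutant itself, and both slopes come from the same dilution under the same conditions. Whatever the substitution does to its speed is already part of what you want to measure. The active enzyme concentration cancels in the ratio too.

Run the paired reactions at the temperature and substrate concentrations of your charging system. Include no-enzyme blanks, take several samples within the initial linear phase, and convert both signals to molar concentrations. After subtracting background, calculate ATP used per Val-tRNA as the AMP formation rate divided by the Val-tRNA formation rate. Go ahead with the two assays and put that ratio in your budget.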